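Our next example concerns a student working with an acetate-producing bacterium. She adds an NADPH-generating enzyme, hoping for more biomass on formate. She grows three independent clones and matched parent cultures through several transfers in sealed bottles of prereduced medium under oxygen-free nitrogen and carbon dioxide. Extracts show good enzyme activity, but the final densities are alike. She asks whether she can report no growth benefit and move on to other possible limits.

A growth measurement adds together everything an enzyme does, good and bad. In cells respiring oxygen, especially on formate, extra NADPH production can sometimes generate enough reactive oxygen species to conceal its advantage. There, you would grow both strains with and without an antioxidant, and ask whether protection increases the engineered-to-parent ratio and lifts it above one. You would also measure the oxidants yourself, since laboratories disagree about which way they move.

But look at her bottles. They contain no oxygen. There is no aerobic respiration for formate to inhibit, and no oxygen to receive stray electrons. An antioxidant comparison has no such cost to uncover, so she should proceed in the ordinary way.

First, she subtracts the medium blank and confirms that her readings lie within the instrument's linear range. She compares them with bottles lacking formate, to establish that the intended substrate supports the growth.

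Second, she takes the logarithm of each final density, treating independent clones as her replicates. She calculates the mean difference between strains and its confidence interval, then exponentiates to obtain a ratio. If the interval includes one and excludes the improvement she cares about, she reports no useful gain under these conditions. If it is too wide, she adds replicates.

Third, she measures dry weight and formate consumption, and divides the first by the second. Turbidity alone cannot tell her the yield.

Fourth, she asks whether the enzyme carries flux in living cells, using isotope tracing where practical. An extract supplied with generous substrate shows only what the enzyme is capable of doing.

Finally, if the flux is there, she turns to ATP supply and carbon assimilation. Energy is a sensible place to begin, because these anaerobes obtain very little ATP from formate. Her straightforward reading was reasonable, and she can move on.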